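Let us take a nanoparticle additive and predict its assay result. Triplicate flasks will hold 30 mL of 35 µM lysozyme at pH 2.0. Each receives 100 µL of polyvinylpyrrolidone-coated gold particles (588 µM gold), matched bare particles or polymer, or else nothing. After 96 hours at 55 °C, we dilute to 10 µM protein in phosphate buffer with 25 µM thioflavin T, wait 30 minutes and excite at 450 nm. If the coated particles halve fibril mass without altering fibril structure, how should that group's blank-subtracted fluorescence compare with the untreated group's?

We should see about half the blank-subtracted fluorescence of the untreated group. Thioflavin T becomes strongly fluorescent when it binds fibrils, and with their structure unchanged, half the mass offers half as many equivalent binding sites. With 25 µM dye and only 10 µM total protein, dye is in excess over those sites, so the signal should follow fibril mass approximately in proportion.

Gold particles can absorb light and quench nearby dyes, so we should ask whether there is enough gold to lower the reading further. Adding 100 µL of a 588 µM stock to 30 mL gives about 2 µM gold, and diluting the protein from 35 to 10 µM leaves about 0.56 µM. That is the concentration of gold atoms, with the particles themselves far scarcer. Taking a rough extinction coefficient of a few thousand per molar per centimetre for gold atoms in particles, we get an absorbance near 0.002, which removes less than 1% of the light. Direct quenching requires dye to lie very close to a particle, and we have only about 0.1 µg/mL of gold against roughly 140 µg/mL of protein. Even if every particle sat on a fibril, almost all the bound dye would be out of reach.

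Neither effect is appreciable beside a twofold change, so the coated-particle flasks should read close to 50% of the untreated ones, reflecting their lower fibril content.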